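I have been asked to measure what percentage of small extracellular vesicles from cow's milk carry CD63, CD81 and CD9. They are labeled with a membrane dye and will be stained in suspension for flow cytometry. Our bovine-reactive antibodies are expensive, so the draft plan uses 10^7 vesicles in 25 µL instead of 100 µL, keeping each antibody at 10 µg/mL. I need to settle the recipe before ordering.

Vesicle labeling can depend on reaction volume even with antibody in calculated excess. My smaller reaction could lose about three quarters of the CD63 positives while CD81 and CD9 hold steady, and doubling antibody might not help. That behavior is not established for milk, so I will test each marker at 25 and 100 µL, crossing 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles and gating on concentration-matched isotypes. I will keep the cheapest condition where more volume, fewer vesicles and more antibody all fail to raise the percentage positive.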